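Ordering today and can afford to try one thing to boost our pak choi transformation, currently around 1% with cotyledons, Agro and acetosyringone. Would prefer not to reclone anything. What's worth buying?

Buy silver nitrate, assuming it isn't already in your medium. Pak choi is usually limited by shoot regeneration, and ethylene from the cut cotyledons is a major reason. Silver blocks that response, costs little and needs no change to your construct.

Make a 4 mg/mL stock in water, filter-sterilise it and store it in the dark. Add 1 mL per litre after autoclaving, once the medium has cooled to about 55°C. Use it in the recovery and shoot selection media, but leave it out of co-cultivation, since it can inhibit Agrobacterium, and out of rooting. Seal with micropore tape and transfer every two weeks.

For the first run, compare 0, 4 and 8 mg/L. At 1%, you won't have enough transformants to judge quickly, so include about 40 uninfected explants per dose without selection and count those with shoots at four weeks. Watch for escapes on the selection plates, as better regeneration can bring more of them.

If you already use silver, or uninfected explants already regenerate well, check reporter expression a few days after infection if you can. Weak expression would make me spend the money on a more virulent strain, such as EHA105 or AGL1, which can take your existing plasmid provided the resistance markers are compatible. If expression is good but shoot numbers drop after infection, try tenoxicam, which dampens plant defences. Use 50 µM in the germination medium only, as adding it later is unlikely to help. It gives a modest gain in Chinese cabbage but is uncertain in pak choi, so compare with a solvent control. Try higher NAA on infected explants too, as they can need more. Otherwise, buy seed of a few other cultivars, because genotype often matters more than any additive.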